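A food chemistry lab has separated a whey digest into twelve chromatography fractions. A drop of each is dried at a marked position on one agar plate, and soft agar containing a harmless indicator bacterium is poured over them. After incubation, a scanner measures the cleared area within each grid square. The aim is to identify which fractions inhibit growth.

Confirm each fraction on its own plate before assigning activity to it. The reason follows from how the image forms.

Drying leaves a deposit. Whatever diffuses readily enters the agar and should produce a centered halo, while material that penetrates poorly may remain on top. Pouring then sends liquid across that deposit, potentially moving it before the gel sets. The lawn finally fails wherever enough inhibitor has ended up.

Thus, the inhibitor in a square equals what was applied there, minus what left, plus what arrived from elsewhere. The scanner cannot separate these terms. A remote patch can represent true activity, and a cleared square can belong to an inactive fraction.

Testing fractions singly removes arrivals from other samples. Reading the whole dish, including streaks and detached spots, captures activity that moved away. Require inhibition to repeat, and run solvent-only plates. For potency, avoid the flow altogether by placing about 5 µl of each serial dilution on an overlay that has already set.

This reasoning extends sparse observations of bacterial peptides. Test it here by pouring from different edges and seeing whether streaks follow.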